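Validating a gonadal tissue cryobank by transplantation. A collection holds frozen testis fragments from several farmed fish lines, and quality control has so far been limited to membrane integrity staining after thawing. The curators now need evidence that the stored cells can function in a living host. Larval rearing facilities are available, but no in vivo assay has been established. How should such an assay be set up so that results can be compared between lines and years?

I would inject labelled, thawed testicular cells into the body cavity of larvae and score the proportion with donor cells in the genital ridges. Use one recipient strain, and include an aliquot from a large, pooled reference batch of frozen testis in every run, so that you can separate sample quality from variation between spawns and operators. Distantly related species will each need a compatible host and reference.

First, run a pilot at three or four larval stages, because colonisation falls sharply once the gonad closes around the host's germ cells. Start around hatching for salmonids, or at one to two weeks for many marine species. Larvae can also be too young: in Senegalese sole, aim for the onset of metamorphosis, about 10 days after hatching at 22°C. Then fix the best stage for your host by length and morphology, along with rearing temperature.

Standardise thawing and dissociation, label with PKH26, and inject a fixed dose, around 5,000 to 10,000 live cells depending on larval size. Record live cell yield per milligram and the proportion of spermatogonia, since donor maturity can otherwise masquerade as freezing damage. Aim to score 30 to 40 recipients per sample in each of three spawns, injecting two or three times that number to cover losses. Include uninjected fish for autofluorescence and, during setup, fresh and killed cells as controls.

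Score blind at a fixed time, about three weeks after injection, recording survival, proportion colonised and donor cells per gonad. Dye also persists in somatic cells and macrophages, so confirm a subset by vasa staining. Report each line relative to the reference with confidence intervals, using a binomial model with run as a random effect. Set a minimum reference result for a valid run, and overlap old and new reference batches before the first runs out.

Colonisation does not prove fertility, so rear some recipients, ideally triploid or otherwise sterile, and genotype their sperm or offspring. Freezing small test vials alongside each new accession will let you retest without spending the main stock.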